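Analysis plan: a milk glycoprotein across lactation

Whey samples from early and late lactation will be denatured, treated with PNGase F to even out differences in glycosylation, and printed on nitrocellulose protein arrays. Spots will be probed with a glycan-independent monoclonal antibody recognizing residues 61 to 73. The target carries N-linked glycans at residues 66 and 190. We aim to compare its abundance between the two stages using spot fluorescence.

Dim spots will not be scored as low abundance until detection is validated. PNGase F leaves a charged aspartate in place of asparagine 66, within the epitope, which could abolish binding even though the sugar is dispensable.

Because evidence for this effect is limited, we will first print pooled whey with and without digestion. Duplicate arrays will receive our monoclonal or an antibody binding far from both glycans. If digestion reduces only our monoclonal's signal, we will conclude that recognition has suffered and use the other antibody for the abundance comparison.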